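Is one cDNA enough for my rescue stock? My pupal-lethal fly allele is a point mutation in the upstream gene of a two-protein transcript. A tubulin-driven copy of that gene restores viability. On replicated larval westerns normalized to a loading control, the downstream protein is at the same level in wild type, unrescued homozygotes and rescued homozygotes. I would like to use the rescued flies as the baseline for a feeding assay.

Yes, go ahead with the single cDNA. Rescue needs both coding sequences when a mutation in a shared message also lowers the other protein, because replacing only the named gene can then leave animals alive but impaired. Your blots show normal downstream protein in the mutants both with and without the transgene, so there is no second deficit to repair. Keep the stock you have, compare its feeding with background-matched wild type as you would for any rescue, and use it as your baseline if they agree.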